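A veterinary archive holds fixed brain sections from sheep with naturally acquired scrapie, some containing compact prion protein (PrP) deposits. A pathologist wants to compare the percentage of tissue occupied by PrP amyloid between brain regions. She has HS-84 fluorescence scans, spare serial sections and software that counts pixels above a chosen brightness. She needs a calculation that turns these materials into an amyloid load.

Establish where the cores are without HS-84, and use its pixel counts only if it reproduces them. The reason follows from how the image forms.

A pixel becomes bright when dye binds there and fluoresces. Let C be the true PrP core area, f the fraction of it detected, and E the fluorescent area from other material. The measured area is then M = f × C + E.

Simple thresholding assumes that f is near one and E near zero. Neither is guaranteed. In human Gerstmann–Sträussler–Scheinker disease, HS-84 and pFTAA label A117V neocortical plaques, yet can leave thioflavin S-positive cores dark in F198S cerebellum while lighting rims that are probably amyloid-β (Aβ). There, f approaches zero and M is essentially E, which may be smaller or larger than C. No correction factor can recover C, and ruling out tau removes only one possible contributor to E.

The evidence for this is limited and qualitative, and it cannot predict what happens in sheep. Each term therefore needs checking.

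1. To locate C, stain neighbouring sections from each region with thioflavin S and a mid-region PrP antibody, since terminal antibodies can miss cores. Keep formic acid off all dye sections.
2. To assess f, examine those cores on an adjacent HS-84 section, scoring centres and rims separately. Include known dye-positive tissue to reveal a failed run.
3. To investigate E, immunostain for Aβ in every animal and double label any fluorescent rims.
4. Accept HS-84 where it matches the confirmed cores. Otherwise, draw masks from thioflavin S. That dye also binds Aβ, so compare the masks with both immunostains and remove Aβ rims.
5. Calculate load as 100 × C / sampled tissue area.

Antibody staining covers diffuse, nonamyloid PrP as well as C, so report its total area as a separate quantity.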